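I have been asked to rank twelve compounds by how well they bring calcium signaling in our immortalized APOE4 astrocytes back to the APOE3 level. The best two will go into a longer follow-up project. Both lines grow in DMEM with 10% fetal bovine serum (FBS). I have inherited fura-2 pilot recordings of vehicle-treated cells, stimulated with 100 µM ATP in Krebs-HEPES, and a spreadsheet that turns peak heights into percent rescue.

Percent rescue is 100 × (APOE4 vehicle − APOE4 treated)/(APOE4 vehicle − APOE3 vehicle), so everything depends on the gap between my controls. The pilot cannot supply that gap. Within 2-5 minutes of losing serum, APOE3 peaks climb to the APOE4 level, erasing a roughly 2.5-fold difference. I would be dividing by noise. Faster handling will not save me, and neither will overnight adaptation or B27. I need new recordings with serum present.

1. I will reserve one FBS lot and make phenol-red-free DMEM with 10% FBS, held at pH 7.4 with HEPES.
2. After fura-2 loading, I will wash three times in this medium and leave the cells in it for 20-30 minutes. That covers de-esterification and recovery from serum-free loading.
3. I will record a baseline at 37°C and apply 100 µM ATP. The perfusate and every compound, vehicle and ATP solution must contain 10% FBS.
4. Separate vehicle coverslips of both genotypes will spend five minutes in serum-free saline before recording. Others will then get five minutes back in serum to test reversal.
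5. I will subtract background at each wavelength, calculate R = F340/F380, and report resting R, peak rise above rest, and the fraction of that rise left after 20 seconds.
6. I will cover at least three passages, test the genotype-by-medium interaction, and repeat the controls with another lot.

This bath effect rests on one pair of lines, so before ranking anything I want to see withdrawal reversibly raise our APOE3 peaks while APOE4 barely moves. If the controls still match, I will check the solutions and dye saturation. Once the gap is established, I will score the compounds from the serum recordings alone, noting that serum is not brain extracellular fluid and that rescue here may not carry over to tissue.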